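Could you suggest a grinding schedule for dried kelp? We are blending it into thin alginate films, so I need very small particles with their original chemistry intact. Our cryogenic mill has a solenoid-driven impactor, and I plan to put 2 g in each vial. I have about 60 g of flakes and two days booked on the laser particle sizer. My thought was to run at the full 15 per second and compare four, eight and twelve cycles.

Spend your first vials on speed. With a solenoid drive, particle size can trace a U against rate, so your three runs could all stall on the coarse side of the minimum. You might then mistake that stall for the limit of what kelp allows.

On the first day, grind separate 2 g portions at 8, 10, 12 and 15 per second. Precool each for 5 minutes, then give it four 3-minute cycles with a minute of cooling in between. Compare D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the fraction of volume in the bin of diameter dᵢ. Look for the smallest value, and inspect D90, the size below which 90% of the volume lies, because large fragments will mar a thin film.

On the second day, hold the best rate and try cycle lengths from 1 to 5 minutes. Keep the shortest beyond which you gain nothing useful. Finish by grinding new portions at that rate and its neighbors. Experience with this effect comes from dried root, so let those repeats decide what suits kelp.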